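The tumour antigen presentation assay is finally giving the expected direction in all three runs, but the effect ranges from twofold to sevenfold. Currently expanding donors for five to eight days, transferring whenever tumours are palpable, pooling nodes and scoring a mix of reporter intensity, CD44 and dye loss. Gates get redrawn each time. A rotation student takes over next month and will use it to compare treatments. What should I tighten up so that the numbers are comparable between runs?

Fix one primary readout and its gates first, then reanalyse your three runs to see how much spread remains. I'd use dye dilution at about 64 hours, scored as division index. Leave CD44 and the reporter out of the score, since expanded donors are already CD44 high and a reporter such as Nur77-GFP may look similar with and without antigen.

- Expand donors for a fixed period, say six days plus two resting, ideally from one frozen batch. Label just before transfer, and transfer a fixed number.
- Transfer at a measured tumour size, such as 50 to 100 mm³, and randomise treatments by size.
- Analyse draining nodes separately for each mouse.
- Lock the gating template and use beads to match cytometer settings.
- Include antigen-negative and untreated antigen-positive tumours every run, and compare treatments within runs. Report differences too, since small backgrounds make fold changes swing.

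Have the student do one run alongside you from the written protocol before testing treatments.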